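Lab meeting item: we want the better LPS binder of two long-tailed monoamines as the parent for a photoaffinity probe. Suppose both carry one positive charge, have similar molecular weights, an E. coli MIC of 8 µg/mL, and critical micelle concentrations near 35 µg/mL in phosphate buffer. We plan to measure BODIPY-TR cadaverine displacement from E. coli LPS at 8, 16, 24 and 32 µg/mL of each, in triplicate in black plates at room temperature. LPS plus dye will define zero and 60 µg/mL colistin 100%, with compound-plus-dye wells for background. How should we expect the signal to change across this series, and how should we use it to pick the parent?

BODIPY-TR cadaverine is quenched when bound to LPS, so displacement should raise fluorescence. The simple expectation is a rise from 8 to 32 µg/mL, with the better binder rising sooner. This requires that sites remain available across the series and that released dye stays free in solution.

For an assumed molecular weight of 300, the series spans roughly 27 to 107 µM. At typical assay loadings of a few micromolar LPS, that is a large excess, so displacement could already be near its limit. Equal charge and similar mass make the comparison fair, while equal MICs say little about LPS affinity. Intrinsic compound fluorescence is covered by the background wells.

The weaker assumption is that staying below 35 µg/mL prevents aggregation. That critical micelle concentration describes each compound alone. Anionic LPS concentrates cationic amphiphiles and supplies a hydrophobic core, allowing mixed aggregates to form well below it. These could take up the released, lipophilic dye and quench it again by crowding, or scatter light and settle as their charge is neutralised. Fluorescence would then flatten or fall as compound increases, and the compound that associates more readily with LPS could give the lower reading. Dye dispersed in a more dilute hydrophobic environment could instead brighten. Compound-plus-dye wells lack the LPS needed to reproduce either effect, and colistin defines only its own endpoint.

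The signal therefore need not rise across this series, and a plateau or decline is quite plausible, although the facts given cannot fix its direction. Choosing the brighter compound at these four doses risks selecting the wrong parent. The titration should be extended downward in twofold steps from 8 to about 0.125 µg/mL, and the compounds ranked by the molar concentration giving the same displacement on the initial rising limb. If those limbs overlap, the assay does not distinguish them, and ease of installing the photoreactive group should decide.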